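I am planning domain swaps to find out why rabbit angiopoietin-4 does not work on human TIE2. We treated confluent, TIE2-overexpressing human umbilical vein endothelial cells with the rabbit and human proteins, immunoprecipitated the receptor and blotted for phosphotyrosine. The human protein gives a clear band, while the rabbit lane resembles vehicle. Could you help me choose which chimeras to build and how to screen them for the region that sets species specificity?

Before cloning anything, test the rabbit protein by measuring phosphorylated TIE2 relative to total TIE2 inside cell-cell junctions. Your mapping requires an inactive parent, and the blot has not established one. A weak agonist can activate a small junctional pool that disappears into the average when you lyse the cells.

1. Grow your cells to confluence on coverslips. Treat for one hour with each parent, titrating from a few hundred ng/mL. Include vehicle, angiopoietin-1 as a positive control, and angiopoietin-2, which recruits TIE2 with little activation.
2. Fix and stain for total TIE2, phospho-TIE2 (Tyr992) and nuclei. Keep imaging settings identical and unsaturated.
3. With samples coded and the phospho channel hidden, outline several hundred contacts between randomly selected cells per condition.
4. Subtract background from both channels and divide phospho by total in each outline, so that receptor accumulation does not count as activation.
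5. Compare with vehicle across at least three independent experiments, using experiments as replicates. Judge your detection limit from vehicle variability.
6. Verify the staining with TIE2 knockdown, and seek confirmation through TIE2-dependent lumen enlargement in spheroids in fibrin.

If the rabbit protein reproducibly raises the ratio while a parallel blot stays nearly flat, it is a weak, junction-localized agonist, and your project becomes one about signal strength. Run both parents on a nonreducing gel. Mostly monomers and dimers in the rabbit preparation would make the oligomerization regions sensible first swaps, although that pattern would not prove the cause.

If imaging is also negative and the controls worked, call it inactive under these conditions and begin by exchanging the receptor-binding domains.

Either way, screen the chimeras by junctional ratio, since blots could misclassify partially active constructs. This readout has been tried with few ligands, so keep both parents in every run and record cells, lots and doses.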